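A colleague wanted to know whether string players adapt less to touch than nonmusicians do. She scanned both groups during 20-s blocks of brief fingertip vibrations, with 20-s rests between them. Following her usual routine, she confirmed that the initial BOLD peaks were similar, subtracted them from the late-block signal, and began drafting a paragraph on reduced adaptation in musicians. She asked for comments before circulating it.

Matching peaks do not secure this conclusion. Each vibration leaves an undershoot, and these build up to lower the plateau while barely touching the peak. Musicians could simply have weaker undershoots. She should measure the offset, 26–30 s after block onset, alongside the transient (4–6 s) and sustained (12–20 s) responses, then repeat the sustained comparison in subgroups matched on offset. A gap that persists makes reduced adaptation more believable. If it closes, undershoot could explain the finding, and the claim should wait, although a real adaptation difference is not excluded.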